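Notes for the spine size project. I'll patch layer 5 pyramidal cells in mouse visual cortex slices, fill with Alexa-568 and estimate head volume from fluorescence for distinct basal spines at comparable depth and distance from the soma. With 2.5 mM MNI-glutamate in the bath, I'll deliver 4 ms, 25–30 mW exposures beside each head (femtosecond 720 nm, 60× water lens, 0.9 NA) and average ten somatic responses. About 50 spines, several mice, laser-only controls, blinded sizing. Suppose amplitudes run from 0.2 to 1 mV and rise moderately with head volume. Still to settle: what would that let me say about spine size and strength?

Two-photon uncaging depends on the square of light intensity, so release is confined to the focus, roughly half a micrometre across and two deep with this lens. Glutamate diffuses outward during a 4 ms pulse, but dilution and uptake lower its concentration steeply, and AMPA receptors need high concentrations to open efficiently.

Could neighbouring synapses be supplying much of the response? They would need to lie within about a micrometre of the spot, and I am choosing distinct heads. Responses of 0.2–1 mV are also in the range expected for single inputs. To create the trend, stray activation would have to grow with the size of the targeted head, whereas an occasional neighbour should mainly add scatter.

I could therefore say that larger basal spines on these cells tend to give larger somatic responses to glutamate, consistent with their having more AMPA receptors. Comparable depth and distance limit differences in light delivery and dendritic filtering. Since uncaging bypasses transmitter release, this makes head volume a moderate predictor of postsynaptic strength.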